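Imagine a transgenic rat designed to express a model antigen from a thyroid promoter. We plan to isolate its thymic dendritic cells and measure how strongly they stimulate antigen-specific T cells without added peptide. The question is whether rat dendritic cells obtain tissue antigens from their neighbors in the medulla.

Displayed antigen equals acquired antigen plus self-made antigen. T cells report the sum, so demonstrating acquisition requires eliminating the second term.

A tissue promoter cannot guarantee this. Insulin-promoter Ova transcripts appear only in mature medullary epithelium in the RIP-OVAhi mouse thymus, but in several antigen-presenting subsets in RIP-mOVA. This rat could go either way.

Therefore, run transgene RT-qPCR on sorted dendritic cells and mature medullary epithelium, with no-reverse-transcriptase, nontransgenic and epithelial-carryover controls. If only epithelium is positive, read dendritic presentation as acquisition. If dendritic cells carry transcript, rule out sense expression or switch models first.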